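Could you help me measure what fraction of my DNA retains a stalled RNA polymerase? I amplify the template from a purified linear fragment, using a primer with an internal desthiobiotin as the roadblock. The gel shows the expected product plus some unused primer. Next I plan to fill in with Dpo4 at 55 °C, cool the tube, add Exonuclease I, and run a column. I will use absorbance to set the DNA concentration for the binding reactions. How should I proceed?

Adding exonuclease straight to the fill-in is the usual shortcut, but Dpo4 still works at 37 °C and can convert your unused primers into dimers. These resist digestion and may survive the column, inflating the absorbance that sets your protein-to-DNA ratio.

Column-purify immediately after the 55 °C step to remove polymerase and dNTPs. Then digest in 1X ThermoPol buffer, inactivate the exonuclease, and purify again. Confirm that native and denaturing gels show no short products before quantifying the DNA for binding. Reserve direct digestion for batches with undetectable primers.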